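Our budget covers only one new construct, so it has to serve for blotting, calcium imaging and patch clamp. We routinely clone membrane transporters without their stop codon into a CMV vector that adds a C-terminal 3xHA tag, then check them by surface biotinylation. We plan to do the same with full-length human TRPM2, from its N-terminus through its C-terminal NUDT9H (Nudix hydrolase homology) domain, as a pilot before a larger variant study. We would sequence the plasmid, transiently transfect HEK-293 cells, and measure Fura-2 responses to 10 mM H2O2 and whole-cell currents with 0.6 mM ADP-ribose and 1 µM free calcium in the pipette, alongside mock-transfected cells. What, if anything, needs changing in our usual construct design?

Your functional assays should suit TRPM2. ADP-ribose at 0.6 mM with 1 µM calcium supplies both required agonists, and although 10 mM H2O2 can raise calcium nonspecifically, the mock cells will reveal that background. Sequencing covers cloning errors, and biotinylation labels extracellular lysines, so it works with a cytoplasmic tag at either end.

What differs from your transporters is the job done by the C-terminus. Removing the stop codon attaches roughly 30 residues, plus any vector linker, directly to NUDT9H. In human TRPM2, this domain is essential for gating: it binds ADP-ribose, changes shape and packs against the N-terminal regions of the tetramer. An extension on all four subunits could disturb its folding or those contacts. The tag might be tolerated, but success with transporters gives no assurance of that.

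Would your checks identify the problem? A channel that gates poorly can still run at the right size and reach the surface. Peroxide also acts largely through ADP-ribose production, so imaging and patch clamp could fail together. With no untagged construct, you could not tell whether weak responses came from the tag, and partial impairment could carry unnoticed into the variant study.

Omitting the tag would avoid this, but blotting would then require a validated TRPM2 antibody. That leaves the N-terminus, which is cytoplasmic and has no cleaved signal peptide. Although the N-terminal region also binds ADP-ribose, its folded domains are preceded by a flexible stretch, where I would expect a tag to interfere less.

I would therefore move the 3xHA to the N-terminus, with a Kozak sequence and start codon before it and a short flexible linker after it. Keep TRPM2's native stop codon so that NUDT9H ends at its natural last residue, and run the assays as planned.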